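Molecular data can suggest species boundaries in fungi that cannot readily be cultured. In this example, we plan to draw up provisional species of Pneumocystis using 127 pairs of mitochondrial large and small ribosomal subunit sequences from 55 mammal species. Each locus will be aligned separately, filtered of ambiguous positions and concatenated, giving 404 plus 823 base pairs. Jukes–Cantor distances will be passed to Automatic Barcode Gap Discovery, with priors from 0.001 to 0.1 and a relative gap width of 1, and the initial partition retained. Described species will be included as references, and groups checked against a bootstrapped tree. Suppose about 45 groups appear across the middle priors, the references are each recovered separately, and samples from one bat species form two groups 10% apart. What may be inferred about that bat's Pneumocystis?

The first thing to consider is whether the split could be a product of the partitioning settings. Barcode gap methods depend on the prior and on sampling, and sparse sampling can make ordinary variation within a species look discontinuous. That matters most for groups a percent or two apart. A 10% distance across roughly 1,200 filtered ribosomal positions is far larger, and is on the scale separating recognised Pneumocystis species. Stability across the middle priors and separate recovery of the references also argue against an arbitrary split.

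Mixed infection deserves a thought too, because separately amplified loci from one animal could come from different organisms and be joined into an artificial sequence. That can create spurious intermediate groups, but it cannot generate 10% divergence unless deeply divergent lineages are already present. Checking that each locus alone separates the same samples would address it.

Finally, both loci are mitochondrial, so they represent one inherited history and do not directly demonstrate reproductive isolation. An ancient mitochondrial polymorphism within one species is possible, but is an unlikely explanation at this depth.

Provided the two groups are supported in your tree, you may infer that this bat species harbours two distinct lineages, reasonably treated as two provisional Pneumocystis species. Host specificity does not require one parasite species per host, as rats carry both P. carinii and P. wakefieldiae. The result alone does not show that they are sister species, diverged within this bat or infect the same individuals, and formal description would call for nuclear loci.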